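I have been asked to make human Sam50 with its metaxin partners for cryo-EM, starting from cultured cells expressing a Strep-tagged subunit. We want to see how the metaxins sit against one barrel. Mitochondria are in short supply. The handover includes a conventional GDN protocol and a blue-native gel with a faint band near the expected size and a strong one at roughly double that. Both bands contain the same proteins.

The heavy band could be two complexes that stuck together in detergent, as fungal SAM does. Keeping only the light fractions would sacrifice most of my scarce protein. My best chance is to suppress pairing as the membranes dissolve, because reversing it later may not work. If we wanted a native higher assembly, this would be the wrong plan, but our target is one copy.

1. I will divide a small batch of mitochondria between purifications with and without arginine, keeping everything cold and checking pH after adding it.
2. The treated membranes go to about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Only then do I add 2% GDN and leave them overnight.
3. After clarification, I bind to Strep-Tactin and wash in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine.
4. I elute in that buffer supplemented with 2.5 mM desthiobiotin.
5. I drop the arginine at size exclusion, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, and bring the peak to 5–6 mg/mL.
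6. I compare eluates and final concentrates by blue-native PAGE. SDS-PAGE must confirm that the metaxins remain, since losing subunits would also produce a smaller species.
7. I settle on the lowest dose giving mainly single complexes and inspect two-dimensional averages for surviving dimers.

Support for arginine comes from a fungal complex, so my gels must show whether it transfers. If it fails, I will screen other additives on purified protein, ramping from 20 to 95 °C at 1 °C per minute with water and buffer controls. Anything that delays aggregation or unfolding must then pass the same test from extraction onward.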